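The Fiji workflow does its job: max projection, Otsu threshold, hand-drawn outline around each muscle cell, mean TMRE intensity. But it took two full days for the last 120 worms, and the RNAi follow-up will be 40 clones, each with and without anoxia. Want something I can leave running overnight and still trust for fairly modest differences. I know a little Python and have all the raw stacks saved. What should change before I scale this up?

Automate the outlining, but change the measurement first. After anoxia, TMRE can stain mitochondrial protein aggregates in worm muscle as bright puncta. Max projection and Otsu both favor these, so depolarization can be hidden, and a clone that changes aggregation could look like a hit for potential. Otsu also drops dim mitochondria and shifts with each image.

Segment individual slices and check for puncta. If present, detect them with fixed size and contrast settings, dilate slightly, exclude them and count them separately. Measure the median background-subtracted intensity of what remains on the raw data. Mitochondrial GFP gives the best mask, so add it for the screen if you can. Otherwise, use local thresholding and track mask area to flag disappearing mitochondria.

Since the worm is your unit of measurement, you probably don't need individual cell outlines. Train an ilastik classifier to separate muscle mitochondria from gut and background, including dim, anoxic examples. Then run it in batch and measure with scikit-image, saving one row and one mask overlay per worm. If you do need cells, try fine-tuning Cellpose on any outlines you saved. If automation struggles, draw one quick box per worm and script the rest.

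Validate on your 120 worms, checking that masks work equally well in both conditions. The size of the puncta bias is uncertain, so compare the effect with and without exclusion. Fragmented mitochondria can resemble aggregates, so check the detector in an aggregate reporter strain. Then freeze the settings and skim the overlays each morning.

At 20 worms per condition, you face 1,600 worms per replicate, so batch effects will matter. Include empty vector with and without anoxia every session, test the clone by anoxia interaction with session as a block, and repeat hits independently, checking that they don't simply alter dye uptake.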